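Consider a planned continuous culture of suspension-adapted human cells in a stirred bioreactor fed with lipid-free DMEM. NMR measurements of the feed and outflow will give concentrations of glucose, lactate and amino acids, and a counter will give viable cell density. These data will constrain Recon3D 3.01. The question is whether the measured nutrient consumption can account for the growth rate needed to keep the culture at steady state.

Most people would first convert the measurements to exchange bounds and maximise biomass with everything else unchanged. The conversion is sound. At steady state, the uptake per cell of a stable nutrient is q = D × (feed concentration − outflow concentration) / X, where D is the dilution rate and X is cell density.

The solver, however, balances each metabolite across every open reaction, including sinks. Material available for biomass therefore equals net exchange plus whatever the sinks provide. In Recon3D 3.01, a triglyceride sink provides lipid by default, so the answer rests on something absent from the feed. For the measurements to explain growth, that contribution must be zero.

Now consider the generic acyl groups Rtotal, Rtotal2 and Rtotal3. Biomass lipids consume them in proportion to growth, but the model cannot produce them from real acyl-CoAs. With no outside supply, their balances hold only at zero growth, however precise the NMR data are. The calculation therefore needs both a closed boundary and a new internal route.

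1. Close sinks and demands, along with uptake of anything other than feed components and oxygen.
2. Add 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Four acyl groups and four CoA units enter, which fixes the product coefficient. The equal shares are assumed, and the resulting lipid fluxes have not been validated.
3. Add reversible conversions among the Rtotal, Rtotal2 and Rtotal3 forms, so that this supply reaches all three.
4. Verify synthesis of every donor, including the selected octadecadienoyl isomer. The reaction consumes them together, so a zero for one is a zero for the pool.
5. Confirm that the model grows on the feed and yields no ATP or carbon when all uptake is closed.
6. Apply the measured exchange rates to this repaired model, maximise biomass, and compare the result with D.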